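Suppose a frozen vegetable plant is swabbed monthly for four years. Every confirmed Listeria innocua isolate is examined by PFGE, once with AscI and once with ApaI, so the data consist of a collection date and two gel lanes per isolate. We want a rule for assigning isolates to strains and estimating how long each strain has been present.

Let a clone contribute n isolates with good AscI patterns. Its observed span is its latest date minus its earliest.

If ApaI failed independently with probability p, demanding both profiles would lose the entire clone with probability p^n. Frequently recovered residents would almost always survive that filter.

In some L. innocua clones, however, failure is a property of the strain. Then p is effectively 1, and so is p^n, however large n becomes. Even the dominant resident loses all its dates, and extra swabbing cannot recover them.

It follows that inclusion must depend on AscI alone, and that reproducible ApaI failure is itself a typing result. To separate it from accident, repeat once from a fresh plug. Accept "ApaI non-typeable" when ApaI fails again, a known ApaI-cutting control succeeds and AscI digests that plug.

Hence pulsotype = (AscI pattern, ApaI pattern or non-typeable status), with untested isolates labelled separately. Calculate each pulsotype's span and compare it with a threshold chosen beforehand, say six months.

Two failures supply no bands to compare, so verify these groups by sequencing isolates from distant dates. A long span still cannot distinguish residence from repeated entry.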